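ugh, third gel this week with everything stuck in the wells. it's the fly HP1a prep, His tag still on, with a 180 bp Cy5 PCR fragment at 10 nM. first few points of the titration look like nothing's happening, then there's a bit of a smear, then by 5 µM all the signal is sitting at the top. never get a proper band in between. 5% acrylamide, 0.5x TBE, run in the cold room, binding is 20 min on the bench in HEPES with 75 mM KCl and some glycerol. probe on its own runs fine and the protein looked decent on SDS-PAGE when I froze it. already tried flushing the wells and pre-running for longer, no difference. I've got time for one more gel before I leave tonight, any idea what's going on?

Most likely HP1a is binding and bridging the DNA into networks or condensates too big to enter the gel. It binds with little sequence specificity, and 180 bp holds several dimers, so you may never get a discrete band. Aggregation after freezing is the runner-up.

For tonight's gel:

- Spin the thawed protein for 10 minutes at top speed, cold, and recheck the concentration. A big loss points to aggregation.
- Run 1.5-fold steps from about 0.3 to 5 µM to cover the transition.
- If you have a labelled 30 to 50 bp duplex, run it alongside. That's your best chance of a band, though binding will be weaker.
- Set up two extra 5 µM reactions. After binding, give one 300 mM KCl and the other about 1 µg unlabelled DNA for 10 minutes. If probe is released, the assembly is reversible. If both stay stuck, suspect aggregated protein.

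If it's reversible, quantify the loss of free probe and report the half-maximal concentration as an apparent affinity. Your three existing gels may already give you that. If it's aggregated, cleave the tag and run a sizing column before trying again.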